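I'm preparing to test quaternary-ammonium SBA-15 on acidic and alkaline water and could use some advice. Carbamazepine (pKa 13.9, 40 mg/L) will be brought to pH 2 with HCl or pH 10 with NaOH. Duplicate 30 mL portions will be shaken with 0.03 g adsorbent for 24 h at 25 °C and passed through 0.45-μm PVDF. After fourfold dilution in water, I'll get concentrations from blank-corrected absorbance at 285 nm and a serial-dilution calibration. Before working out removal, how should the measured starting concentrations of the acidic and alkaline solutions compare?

My first question is whether the absorbing species changes between the two solutions. With a pKa of 13.9, only about one molecule in eight thousand is deprotonated at pH 10. Protonation of the carboxamide needs much stronger acid than pH 2, and the ring nitrogen is not appreciably basic because it is part of a urea group. Fourfold dilution leaves the acidic sample near pH 2.6 and the alkaline one at roughly 9.4 or lower, so I am measuring neutral carbamazepine in both. The chloride, sodium and hydroxide contribute essentially nothing at 285 nm, and one calibration should serve.

Next I wonder whether either solution could lose drug. Carbamazepine can hydrolyse, but appreciable breakdown generally calls for stronger acid or base and heat, so I expect little in a day at 25 °C. At 40 mg/L it is also below its water solubility, roughly 100 mg/L or somewhat more, and neither pH should precipitate it once it has fully dissolved. PVDF might retain a little, but the same neutral molecule meets the filter in both cases, so I see no reason for a meaningful difference.

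That leaves the volume added during pH adjustment. Reaching pH 2 takes about 10 mL of 1 M HCl per litre, diluting the drug by 1%, while pH 10 takes far less base. Using 0.1 M acid would make that about 10%, so I would use the stronger acid or bring both solutions to final volume after adjustment.

I therefore expect the two measured starting concentrations to agree within a few percent, both near 40 mg/L, or 10 mg/L in the cuvette. I would calculate removal against each solution's own measured starting value, and treat a sizeable gap between them as a reason to check preparation, dilution or blanking.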